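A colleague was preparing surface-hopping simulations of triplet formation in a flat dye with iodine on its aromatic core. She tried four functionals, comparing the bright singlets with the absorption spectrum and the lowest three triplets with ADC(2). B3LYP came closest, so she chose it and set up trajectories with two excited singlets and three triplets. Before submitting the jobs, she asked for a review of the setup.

Extend the benchmark to the iodine lone-pair (nπ*) and C–I antibonding (πσ*, nσ*) states, and choose the functional again.

The states she checked are probably all ππ*, with mutual spin–orbit couplings (SOC) of a few cm⁻¹. Their strong partners are excitations from iodine's in-plane lone pair, which couple by hundreds of cm⁻¹ or more and can matter from 2 eV above S1. These have charge-transfer character, so B3LYP can put them over 1 eV too low while fitting the spectrum well. Mixing scales roughly as (SOC/gap)², so halving a gap quadruples it.

The revised setup takes six steps.

1. Compute about ten singlets and ten triplets with ADC(2) at the ground-state geometry. Add roots until every iodine's nπ* states and the lowest σ* states appear.
2. Repeat with each functional, including M06-2X and BHLYP, keeping the triple-zeta basis and iodine pseudopotential fixed. Use the Tamm–Dancoff approximation if the trajectories will.
3. Match states by their orbitals. Tabulate energy, order, SOC and the overlap Λ = Σ c_ia² ∫|φ_i||φ_a| dr, where c_ia is the normalized amplitude for excitation from orbital i to a. Values below 0.3 suggest charge transfer.
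4. Reject functionals that put nπ* or σ* states far too low, then rank the rest on singlet and triplet energies and order. An S1 that is 0.4 eV too high is acceptable, and B3LYP can supply the spectrum separately.
5. Enlarge the dynamics to include the strongly coupled states in the table.
6. Recheck energies and SOC toward the excited-state minimum, against ADC(2) if affordable, and along out-of-plane bends, which raise the ππ* couplings.

The evidence for this procedure is narrow, and the functional's effect on crossing times is unmeasured. She can check it by repeating some trajectories with a second functional.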